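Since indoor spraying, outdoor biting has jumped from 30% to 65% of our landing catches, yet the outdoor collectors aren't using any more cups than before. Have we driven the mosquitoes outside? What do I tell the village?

Probably not. It looks as though indoor biting has fallen while outdoor biting has stayed about the same. If you used to catch 70 inside and 30 outside, and now catch 16 inside and the same 30 outside, the outdoor share becomes 65% without one extra bite. Total biting would have roughly halved.

Cups are a rough measure, especially if collectors get one per hour, so check the sheets first. Work out mosquitoes per person per night, indoors and outdoors separately, for the same sites and hours. Compare with an unsprayed village or the same months last year if you can, since the season also changes catches.

Then split by species. Spraying often kills off indoor feeders such as Anopheles funestus and leaves more flexible ones such as arabiensis, so you may need PCR to separate lookalikes. If outdoor numbers of one species have risen beyond the seasonal trend while its indoor numbers fell, some may really have moved outside. If the records are too thin to tell, run paired indoor and outdoor catches for several nights a month, swapping collectors between positions.

If the counts bear it out, I'd tell the village: "Since the spraying, we are catching far fewer mosquitoes inside houses. Outside, we catch about as many as before, and those can still carry malaria. Keep sleeping under nets, including when you sleep outdoors. Cover up or use repellent in the evening, don't wash or replaster the sprayed walls, and get any fever tested the same day."

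At the meeting, leave out the percentages and show piles of beans for the inside and outside catches, before and after. Ask who is outdoors late at night or before dawn, too, as they most need the extra protection.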